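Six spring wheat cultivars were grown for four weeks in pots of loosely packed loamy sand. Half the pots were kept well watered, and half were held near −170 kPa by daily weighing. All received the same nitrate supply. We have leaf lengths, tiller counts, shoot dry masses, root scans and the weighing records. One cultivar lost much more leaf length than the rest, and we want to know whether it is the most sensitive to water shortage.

Start from what removing water does to a pot. Matric potential falls, making water harder to extract. The same suction pulls soil particles together, so even loose loamy sand can harden from about 0.3 to 1 MPa by −200 kPa. With ample water, 0.75 MPa is enough to shorten wheat leaves by roughly a tenth to a fifth and cut tillering by a quarter to a half.

The dry-to-wet growth ratio therefore contains two responses, and the ranking may mainly reflect root impedance. Each step follows from the need to separate them.

1. Both stresses depend on water content. Calibrate matric potential and penetrometer resistance (2 mm, 30° cone) against it, then convert the daily weights into both. Larger plants will have dried their pots sooner.

2. Impedance thickens roots, whereas water stress tends to thin them or leave them unchanged. Compare diameters at equal nitrate, which also affects thickness. An increase of 10–20% points to impedance.

3. If soil limits uptake, watering should explain much of the transpiration that size cannot. Fit T = a + bS + cR, using final daily transpiration, shoot dry mass and root length density respectively, then add treatment. A small gain suggests that supply was secondary, although size itself responds to treatment.

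4. Most decisively, if impedance is responsible, it should reproduce the response without drying. Grow the cultivars in sand columns standing in nutrient solution, with the water table 30 cm below the surface. Apply 17 kg on a 14 cm disc, with foam dummies for controls, giving roughly 0.75 versus 0.2 MPa. Compare stressed-to-control ratios and rankings, since absolute biomass can differ greatly between systems. Agreement supports impedance.

The evidence for this reasoning is indirect, comes from young wheat in one soil, and supports matching rankings only for leaf length. Until you have checked, call the cultivar sensitive to moderate soil drying, with sensitivity to water shortage unproven.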